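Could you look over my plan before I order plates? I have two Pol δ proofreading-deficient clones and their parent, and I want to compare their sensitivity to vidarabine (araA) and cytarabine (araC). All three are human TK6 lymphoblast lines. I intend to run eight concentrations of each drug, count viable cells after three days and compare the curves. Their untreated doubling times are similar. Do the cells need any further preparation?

Growth inhibition arises when these nucleosides enter cells, become phosphorylated and disrupt DNA synthesis. Budding yeast stalls at the first phosphorylation, so it is given human adenosine kinase and deoxycytidine kinase, with no added transporter on defined medium lacking thiamine, adenine, uracil and leucine.

Your cells are human and already make both enzymes, so go ahead without engineering them. Seed equal numbers, run both dilution series with vehicle controls, and normalise each line to its untreated count. Then fit the curves and compare IC50 values across independent repeats.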